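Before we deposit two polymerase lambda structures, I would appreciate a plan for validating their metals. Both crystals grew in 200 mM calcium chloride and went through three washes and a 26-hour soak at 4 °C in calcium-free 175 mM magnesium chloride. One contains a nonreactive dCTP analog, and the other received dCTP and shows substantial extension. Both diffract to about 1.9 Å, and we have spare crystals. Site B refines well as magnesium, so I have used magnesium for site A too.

Site A needs its own test in both structures. Despite washing and a long soak, it may retain around 70-80% calcium. Site B can turn over without it, and extension shows only that catalysis occurred sometime before freezing.

1. Rebuild A with overlapping calcium and magnesium at occupancies of 0.7 and 0.3. This is the essential change.

2. Refine the pair to a combined occupancy of no more than one, with B-factors similar to those of the coordinating atoms. Give site B and the product their own occupancy groups. Check that different initial values lead to the same result.

3. Cross-check with calcium alone. For a filled site, its refined occupancy p implies a calcium fraction near (18p − 10)/8, so 0.56 suggests essentially none.

4. Collect longer-wavelength data from an identically soaked spare. An anomalous peak at A supports calcium, while its absence counts only when phosphorus or sulfur is visible.

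The expected range is known from just one crystal form, so deposit your own estimates and describe them as approximate.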